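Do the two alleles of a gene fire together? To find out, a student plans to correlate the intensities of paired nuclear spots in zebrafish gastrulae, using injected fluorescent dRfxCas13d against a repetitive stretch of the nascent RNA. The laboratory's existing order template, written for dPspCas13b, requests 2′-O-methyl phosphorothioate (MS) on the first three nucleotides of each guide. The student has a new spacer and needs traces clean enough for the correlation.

Question 1. Can the template be reused as it stands?

No. RfxCas13d guides run 5′-repeat-spacer-3′, the reverse of PspCas13b guides, so the template would place MS on the direct repeat. The student should move MS to the last three spacer nucleotides, at the 3′ end, and request a native repeat.

Question 2. Would protecting both ends, or neither, be safer?

Neither choice is preferable. Unmodified guides may give no visible dRfxCas13d labeling, whereas spacer-end MS supports it. The protein must recognize the repeat, so chemistry there adds risk. With dPspCas13b, a dye on the repeat can destroy labeling. Whether MS alone harms the repeat is unsettled, and only a side-by-side pilot would tell.

Question 3. How does the student get traces worth correlating?

Noise pulls a correlation toward zero, so poor labeling can make coordinated alleles seem independent. The student should preassemble protein with the 3′-modified guide, inject at the one-cell stage and titrate for signal-to-noise, since extra dRfxCas13d can help. Unmodified and non-targeting guides provide baselines, and single-molecule FISH confirms the spots.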